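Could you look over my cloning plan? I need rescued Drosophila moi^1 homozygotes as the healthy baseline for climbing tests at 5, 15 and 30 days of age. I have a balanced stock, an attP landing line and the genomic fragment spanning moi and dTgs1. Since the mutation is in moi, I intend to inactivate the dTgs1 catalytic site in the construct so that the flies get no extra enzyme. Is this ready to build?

Leave dTgs1 active. Both proteins come from one message, and you should expect moi^1 to remove about half the dTgs1 too. Your design could yield living flies with sluggish larvae and unexpanded wings.

Insert the whole fragment, unaltered, behind a tubulin promoter. Confirm dTgs1 recovery on replicate larval westerns of wild-type, mutant and rescued animals, normalizing to a loading control and then to wild type. Score wings before discarding any adults. Restored climbing is not established, so compare the stock with background-matched wild type at all three ages before calling it healthy.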